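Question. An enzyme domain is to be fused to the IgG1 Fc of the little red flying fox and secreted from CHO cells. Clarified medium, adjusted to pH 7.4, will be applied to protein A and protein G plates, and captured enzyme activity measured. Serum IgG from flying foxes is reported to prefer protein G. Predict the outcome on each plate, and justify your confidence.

Model answer. Acidic spent medium could hinder capture, but the pH adjustment removes that concern.

The prediction invited here runs from a composite sample to one of its parts. That is unreliable, because an aggregate result can hide parts that behave otherwise. Serum may combine several subclasses, while the fusion carries a single Fc. Predicting an empty protein A plate could thus dismiss a workable format.

Both plates may well give signal. Recombinant IgG1 from the related black flying fox purifies on either protein, despite the serum preference, perhaps because serum is a subclass mixture. For another species this remains a suspicion.

To settle it, align this Fc with human IgG1 and compare the residues contacting each protein at the CH2–CH3 junction. A largely conserved footprint warrants a trial even with a few substitutions. Then test both plates against medium from untransfected cells, and choose according to the fusion's own capture.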